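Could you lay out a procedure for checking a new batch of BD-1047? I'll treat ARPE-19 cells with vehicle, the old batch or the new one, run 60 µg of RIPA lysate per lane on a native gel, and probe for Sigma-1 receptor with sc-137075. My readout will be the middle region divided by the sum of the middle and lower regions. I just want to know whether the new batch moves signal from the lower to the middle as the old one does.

Go ahead with the readout you propose. These blots mislead when the top region, which is background under your conditions, is counted as oligomer or included in a lane total. Your ratio uses only the middle and lower regions, so that signal never enters the answer and you need no additional control for it.

1. Treat intact cells for three hours with vehicle, 2 µM of the old BD-1047 or 2 µM of the new batch. Keep the solvent concentration equal, and prepare independent replicate cultures.
2. Lyse in RIPA containing 25 mM Tris-HCl pH 7.6, 150 mM NaCl, 1% NP-40, 1% deoxycholate and 0.1% SDS, with protease inhibitors.
3. Clear the lysates at 20,000 × g for 20 minutes at 4 °C, and measure protein in the supernatants.
4. Load 60 µg of each, unheated, on a 4–16% native gel. This load gives stronger oligomer bands than a lighter one. Keep the three treatments from each replicate together on a gel.
5. Run in 0.5× TBE at 100 V for 4–5 hours at 4 °C.
6. Transfer to PVDF for two hours at 300 mA. Incubate with sc-137075 at 1:1,000 overnight at 4 °C, followed by anti-mouse HRP.
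7. Take an unsaturated image. Using consistent boxes across lanes, measure the middle region, O, which contains oligomers, and the lower region, P, which contains protomers and possibly dimers.
8. Calculate O/(O+P) for each lane, and subtract the matching vehicle value from the value for each batch.

The old batch should raise the fraction above vehicle. If the new batch raises it by a similar amount across your replicates, conclude that it produces the expected shift and put it into use.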